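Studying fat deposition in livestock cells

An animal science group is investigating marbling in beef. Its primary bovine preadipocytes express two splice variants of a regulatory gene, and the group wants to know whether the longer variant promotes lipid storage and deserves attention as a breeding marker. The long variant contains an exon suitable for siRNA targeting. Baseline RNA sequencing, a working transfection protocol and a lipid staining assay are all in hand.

Most people would begin with one or two siRNAs, verify loss of the long variant, and credit any change in staining to that loss. This takes the short variant to remain at 100%. In practice, an unmatched variant often moves reproducibly, upward with certain siRNAs and downward with others. Its movement is generally the smaller one, leaving a skewed mixture that must be measured for each reagent.

Plan a pilot with preferably four siRNAs per variant, delivered individually. Depletion will be uneven, and agreement between just two can mislead. Add a non-targeting control, a pool covering both variants, and a further independent control transfection for estimating noise.

From every culture, amplify the long variant, the short variant and a region they share. For each assay, subtract the reference gene's Ct, then the corresponding control difference, to get ΔΔCt. The relative level is 2^(−ΔΔCt). Tabulate the target level T, the sibling level S and the ratio shift T/S. Taking S as one would understate the skew when the sibling climbs and overstate selectivity when it drops.

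Carry out three independent transfections, regarding a sibling change as real when it repeats and exceeds the scatter among controls. Verify that the shared region approximates fT + (1 − f)S, taking f, the target's baseline fraction, from the sequencing data.

An siRNA remains usable despite sibling movement, provided its target declines both absolutely and relative to the sibling. Roughly equal declines amount to whole-gene knockdown, which can miss a variant-specific phenotype.

Now set lipid staining against T, S and T/S. The long variant is best implicated when the effect survives sibling shifts in either direction and differs from short-variant knockdown. Failing that, sibling changes and off-target effects remain candidates.

These expectations rest mainly on a few genes in mammary epithelial cells, and the mechanism is unproven. Some siRNAs cause no shift, so the pilot must establish what happens in bovine preadipocytes.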